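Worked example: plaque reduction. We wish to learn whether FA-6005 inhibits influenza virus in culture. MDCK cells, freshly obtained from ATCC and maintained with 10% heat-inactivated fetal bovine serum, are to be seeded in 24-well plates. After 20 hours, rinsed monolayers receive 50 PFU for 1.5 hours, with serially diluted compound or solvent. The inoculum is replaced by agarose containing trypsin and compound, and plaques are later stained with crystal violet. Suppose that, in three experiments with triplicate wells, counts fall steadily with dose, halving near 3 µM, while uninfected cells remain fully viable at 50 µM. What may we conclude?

No mycoplasma test is mentioned, and this contaminant can alter cell health and virus yield without clouding the medium. Could it account for the result? Cells freshly obtained from ATCC come from tested stocks and have had little opportunity to become contaminated. Moreover, treated and solvent wells are seeded from the same suspension, so any effect on plaque formation would be shared, and we express each count relative to the solvent control. To create a false dose response, the contaminant would have to interact with the compound in a way that progressively suppressed plaques while leaving the cells viable. Nothing here points to that, and we can set it aside.

The other details support a direct reading. Rinsing removes serum that would inhibit the trypsin needed for repeated rounds of infection, and the agarose keeps spread local, so that each plaque represents one infectious unit. A fall from roughly 50 plaques to 25, on a steady dose curve reproduced in three experiments with triplicate wells, is well beyond counting noise. Cell killing does not explain it, because uninfected cells remain fully viable at about 17 times the half-effective concentration.

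We may conclude that FA-6005 inhibits plaque formation by this influenza strain in MDCK cells, with an EC50 near 3 µM, a CC50 above 50 µM and a selectivity index greater than about 17. Because compound was present during and after adsorption, this activity could lie at entry or at a later step.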